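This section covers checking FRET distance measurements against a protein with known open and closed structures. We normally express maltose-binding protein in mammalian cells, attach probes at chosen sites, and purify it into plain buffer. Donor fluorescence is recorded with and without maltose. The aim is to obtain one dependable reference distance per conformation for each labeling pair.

1. Build W340A into the construct. The wild-type pocket can retain what appears to be a host ligand through washing and ion exchange, despite binding maltose only with micromolar affinity. Washed protein then reads closed, making the "open" distance wrong by the entire motion.
2. Titrate, then close the mutant with 10 mM maltose. Its Kd is about 280 µM, and [L]/(Kd + [L]) gives 97% occupancy, against 78% at 1 mM.
3. Use one pair that shortens and one that lengthens, because opposite responses identify real closure.
4. Measure each state with and without acceptor. Correct with a construct lacking the acceptor site to remove nonspecific quenching.
5. Assign the open structure only after a saturable change of about the predicted size. Support for carryover is limited, so this check decides. Batches that already switch fully need no mutation.
6. Fit mean distances by averaging E = 1/[1 + (r/R₀)⁶] over a Gaussian, since direct inversion compresses changes. Assume 8 Å full width at half maximum, and test 6–9 Å.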